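Two pulses of concentrated sucrose can reveal how quickly a neuron restocks its vesicles. But sucrose can also raise the resistance between the recording pipette and the cell, which should shrink the second response and understate recovery. More generally, an intervention can alter the means by which its effect is detected.

**Exercise**

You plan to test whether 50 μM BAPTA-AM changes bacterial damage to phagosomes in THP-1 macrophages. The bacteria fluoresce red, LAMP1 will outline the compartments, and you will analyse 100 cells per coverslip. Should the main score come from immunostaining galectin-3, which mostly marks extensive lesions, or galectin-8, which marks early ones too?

**Solution**

Either marker must be recruited inside treated cells, so the treatment could weaken detection itself. Chelation corresponds to sucrose, and recruitment to the electrical connection. If recruitment fails, torn phagosomes are counted as intact. Unlike the electrical error, this one has no formula for estimating it, so the choice of marker matters.

Choose galectin-3. Galectin-8 recruitment can depend on local Ca²⁺ leakage, and BAPTA-AM virtually eliminates it while damage continues. Galectin-3 recruitment is known to persist. Calculate infected minus uninfected galectin-3 counts per cell for both drug and vehicle, then compare those differences. Score galectin-8 independently as a response, never pooling the two, and use release of preloaded dextran for the small lesions that galectin-3 can miss.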